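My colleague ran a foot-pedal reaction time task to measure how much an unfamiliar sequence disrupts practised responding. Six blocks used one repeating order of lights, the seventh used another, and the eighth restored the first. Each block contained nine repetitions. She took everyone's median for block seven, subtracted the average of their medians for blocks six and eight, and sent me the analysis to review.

Her score probably understates the disruption from both sides. People begin adapting within two or three repetitions, which lowers block seven's median, and need about as long to readjust, which raises block eight's. She should plot median correct reaction time for each repetition, then calculate initial cost as the first two transfer repetitions minus the final training repetitions. Adaptation across block seven and recovery across block eight need their own scores. That window is only a suggestion from gaze evidence, so if her transfer curve is flat, the whole-block score is preferable.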